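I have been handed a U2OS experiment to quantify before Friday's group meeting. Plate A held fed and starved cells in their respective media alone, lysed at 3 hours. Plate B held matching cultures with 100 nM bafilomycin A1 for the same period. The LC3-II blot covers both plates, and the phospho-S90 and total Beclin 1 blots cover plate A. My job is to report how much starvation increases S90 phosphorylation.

Is my fed lane a fair baseline? I would worry if those cells had received bafilomycin, since that dose can raise phospho-S90 without starvation, probably through reactive oxygen species, and shrink the apparent response. But all the Beclin 1 measurements come from plate A, which never saw the drug. The ordinary comparison holds.

I will divide phospho-S90 by total Beclin 1 in each lane, divide the starved value by the fed value, and report that fold change on Friday. Plate B enters only the LC3-II flux calculation.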